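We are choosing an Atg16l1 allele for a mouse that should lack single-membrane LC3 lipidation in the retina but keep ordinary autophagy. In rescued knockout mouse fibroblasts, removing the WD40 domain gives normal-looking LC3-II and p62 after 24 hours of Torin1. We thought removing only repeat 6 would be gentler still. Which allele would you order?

I would test the mouse equivalent of K490A, which should spare induced canonical lipidation. Your smaller deletion is probably the harshest choice, because a broken propeller can abolish lipidation and prevent FIP200 binding at an intact site.

Whole-domain removal can slow induction by hours and depress basal turnover while looking normal at your endpoint. Add 0, 1, 3, 6 and 12 hours, with and without bafilomycin, and compare untreated long-lived protein degradation against full-length rescue. These expectations come from human cells and reports conflict, so check them in your fibroblasts before ordering.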